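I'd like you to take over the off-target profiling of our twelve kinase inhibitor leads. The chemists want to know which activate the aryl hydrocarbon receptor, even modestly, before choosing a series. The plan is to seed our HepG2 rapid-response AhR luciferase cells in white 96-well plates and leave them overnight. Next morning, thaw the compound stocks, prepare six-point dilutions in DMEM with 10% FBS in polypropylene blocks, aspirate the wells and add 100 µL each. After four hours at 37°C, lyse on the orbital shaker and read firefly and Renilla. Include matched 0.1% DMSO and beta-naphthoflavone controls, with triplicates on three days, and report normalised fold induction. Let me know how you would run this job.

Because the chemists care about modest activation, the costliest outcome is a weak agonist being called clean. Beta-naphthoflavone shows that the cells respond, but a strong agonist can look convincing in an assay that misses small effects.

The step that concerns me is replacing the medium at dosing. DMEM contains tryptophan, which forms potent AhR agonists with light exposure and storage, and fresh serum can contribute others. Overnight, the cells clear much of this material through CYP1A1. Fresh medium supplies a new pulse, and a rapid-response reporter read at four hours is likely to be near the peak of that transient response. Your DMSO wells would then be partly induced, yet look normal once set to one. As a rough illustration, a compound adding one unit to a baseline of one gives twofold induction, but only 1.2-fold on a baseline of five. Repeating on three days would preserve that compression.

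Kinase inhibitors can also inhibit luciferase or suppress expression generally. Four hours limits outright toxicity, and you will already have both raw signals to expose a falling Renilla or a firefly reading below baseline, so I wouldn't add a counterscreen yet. What fluid, then, would give a reliably low baseline? Leaving the overnight medium in place might help, but it still contains tryptophan and serum, and I would only be assuming that its activity had gone. A four-hour exposure hardly needs nutrients, and PBS supplies neither source of ligands.

I would seed as planned, rinse gently, and dose in 100 µL of warm PBS with 0.1% DMSO throughout, checking attachment before lysis because PBS can loosen cells. On each of the three days, I would also run vehicle wells in PBS and in your medium, with and without the AhR antagonist CH-223191 at 10 µM. A low, steady PBS signal that the antagonist barely reduces would confirm room to see modest activators. I would report the results as activity in PBS, since rankings may differ in serum.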